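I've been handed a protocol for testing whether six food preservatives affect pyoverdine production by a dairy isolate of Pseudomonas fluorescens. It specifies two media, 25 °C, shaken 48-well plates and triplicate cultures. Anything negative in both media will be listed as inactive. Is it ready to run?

The confirmation reuses the first test's container. A fault in something reused turns up twice and passes for corroboration. I remember that different programs for building bacterial family trees can agree on the wrong genus when all are fed one flawed sequence alignment.

Here both media depend on the wells. If those restrain production, perhaps through limited oxygen, my inactive list could include inhibitors.

In P. aeruginosa, two-medium plate negatives can hide reductions that flasks reveal. I can only suspect this for my isolate and these larger wells, so I'll add a check. Every negative gets retested at its highest dose allowing normal growth, in 5 mL per 50 mL flask at 180 rpm, beside matched plates. I'll use biological triplicates and each format's own solvent controls, and write "inactive" only where both exclude a meaningful change per unit density.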